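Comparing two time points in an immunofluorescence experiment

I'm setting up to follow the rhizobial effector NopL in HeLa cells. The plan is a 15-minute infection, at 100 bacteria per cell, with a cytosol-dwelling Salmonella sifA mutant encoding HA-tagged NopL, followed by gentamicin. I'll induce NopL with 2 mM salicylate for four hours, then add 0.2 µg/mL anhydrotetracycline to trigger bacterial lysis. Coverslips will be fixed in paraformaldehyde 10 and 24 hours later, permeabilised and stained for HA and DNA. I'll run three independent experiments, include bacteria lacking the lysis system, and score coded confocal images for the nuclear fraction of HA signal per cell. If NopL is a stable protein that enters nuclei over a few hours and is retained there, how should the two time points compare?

NopL starts inside the bacteria, accumulates during the four hours of induction, and reaches the host cytosol mainly when they lyse. Because the sifA mutant escapes its vacuole, most released protein should have access to nuclear pores. The first possible complication is protein left behind in intact bacteria or debris. To the extent that antibody reaches it, this adds cytoplasmic HA puncta and lowers the nuclear fraction. It would create a large rise between your time points only if much of the release occurred after about the first six or seven hours. An induced lysis system should act mostly before then, though surviving bacteria may add a trickle. Your non-lysing control will show what trapped signal looks like, so you can mask it, along with bacterial DNA, when outlining compartments.

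Once released, NopL is by your assumption neither degraded nor exported, and a few hours of import fits within the first ten. Cell division is the next way to lose signal, since the 14-hour gap is over half of a typical HeLa cycle. Division shares the protein between daughters and briefly releases it at mitosis, but reimport should restore the ratio. It therefore affects brightness much more than nuclear fraction.

Finally, heavily infected cells may die and take their NopL off the coverslip. This could leave fewer and dimmer positive cells at 24 hours, but it would shift the fraction substantially only if import depended strongly on dose. Fixation and staining losses should be similar at both times, although dimmer cells make background subtraction more important.

I would expect predominantly nuclear HA at both 10 and 24 hours, with similar nuclear fractions or a modest increase at 24 hours. Total signal per cell may fall. A flat comparison would mean that accumulation was largely complete by 10 hours, so to see the rise itself, add samples about two, four and six hours after anhydrotetracycline.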